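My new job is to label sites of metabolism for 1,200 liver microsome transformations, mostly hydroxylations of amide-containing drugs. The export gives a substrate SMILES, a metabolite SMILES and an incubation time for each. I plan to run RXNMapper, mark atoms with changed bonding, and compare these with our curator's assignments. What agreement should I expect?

The two sides of each record do not add up. When a matching procedure meets something with no counterpart, it may force a pairing anyway, and whatever it pulled out of place then looks altered.

My unmatched item is the incoming oxygen, and each amide offers an oxygen to borrow. If that one is mapped onto the new hydroxyl, I could get the true carbon plus false marks around the amide. Scored by any overlap, this would pass, and I would overrate the labels.

The size of the problem is known from only one database. As a rough guide, I should expect half of RXNMapper's labels to be exact and a third partly correct, probably because of such borrowing. Plain maximum common substructure (MCS) alignment gives nearer two-thirds exact and one in eight partial. LocalMapper is exact as often as MCS, so I cannot blame machine learning as a whole.

I will start from MCS instead, labelling the atom that gains a neighbour whenever the metabolite contains the substrate. Against the curator, I will report exact, partial and neighbour-only matches separately, and search the partial ones for relocated amide oxygens.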